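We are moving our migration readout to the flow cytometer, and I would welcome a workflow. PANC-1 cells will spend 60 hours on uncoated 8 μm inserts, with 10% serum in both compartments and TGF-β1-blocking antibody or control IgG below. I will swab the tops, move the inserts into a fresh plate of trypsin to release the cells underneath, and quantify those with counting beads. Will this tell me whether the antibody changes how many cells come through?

It will tell you how many are still attached to the membrane. Over a run this long, with serum on both sides, PANC-1 cells cross and drop into the lower well. TGF-β1-blocking antibody raises the number on the well floor, and can do so without changing the number on the underside. Moving the inserts to a fresh plate leaves those cells behind, so even a very precise cytometer count could show no difference when there is one. The most important change is to keep the original plate.

1. Seed antibody and IgG wells from one suspension, with matching volumes and serum. Label each insert and its well so that the results stay paired.

2. At 60 hours, lift out the inserts and set the culture plate aside for fixation straight away.

3. Swab the tops, rinse the inserts in PBS, and release the underside cells in trypsin. Neutralize it and add a known number of beads.

4. Calculate underside cells per insert as cell events divided by bead events, multiplied by the number of beads added.

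5. Remove the medium from the original wells. Fix their floors with 70% ethanol and wash twice with PBS.

6. Count eight random fields per floor at 100× and take the mean. This captures settled cells and omits any that were floating.

7. Complete three independent experiments. Compare antibody with IgG separately for each compartment, since cells per insert and cells per field cannot be added directly.

Describe any floor increase as more cells reaching or accumulating on the floor. That count alone does not separate weaker anchoring from more crossing or better survival and growth.

Present the cytometer and floor results in adjacent panels, and report a consistent floor increase as an antibody effect even if the cytometer counts are identical.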